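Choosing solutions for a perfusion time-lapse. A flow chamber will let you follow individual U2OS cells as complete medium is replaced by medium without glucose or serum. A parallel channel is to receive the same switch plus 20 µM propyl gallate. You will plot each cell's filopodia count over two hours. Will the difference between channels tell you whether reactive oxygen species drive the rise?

Filopodia counts in starved U2OS cells climb even higher with 20 µM propyl gallate, although the starvation response depends on H₂O₂. Following single cells does not change this, so your traces would wrongly suggest that oxidants are unnecessary. Replace the propyl gallate in that reservoir with 60 µg/mL catalase, which strongly suppresses the rise. In another channel, perfuse fed cells with 0.2 mM H₂O₂ for two hours to reproduce the response. Judge dependence from the starved traces with and without catalase.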